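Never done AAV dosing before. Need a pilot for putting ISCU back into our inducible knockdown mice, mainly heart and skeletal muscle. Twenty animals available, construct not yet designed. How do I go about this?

I'd use AAV9 carrying mouse mitochondrial ISCU under MHCK7, which covers heart and skeletal muscle. Make the cDNA hairpin-resistant with silent changes, preserve the targeting sequence and keep any tag C-terminal. Have a core package and titre it.

Use five groups of four: uninduced controls, knockdown with vehicle, and knockdown with 1e13, 3e13 or 1e14 vg/kg. Inject about 100 µl by tail vein, practising with saline first, or retro-orbitally under anaesthesia. Start induction two to three weeks later, once expression is established, and continue it until collection.

Weigh regularly and collect when deficits normally appear. Blot heart, quadriceps and liver for ISCU, and measure aconitase or SDH activity. Take forward the lowest dose that brings skeletal muscle near normal without greatly overshooting in heart, which transduces more readily. A large excess could harm the heart, though that's uncertain for ISCU, so check cardiac histology at each dose. If muscle lags, switch to MyoAAV.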